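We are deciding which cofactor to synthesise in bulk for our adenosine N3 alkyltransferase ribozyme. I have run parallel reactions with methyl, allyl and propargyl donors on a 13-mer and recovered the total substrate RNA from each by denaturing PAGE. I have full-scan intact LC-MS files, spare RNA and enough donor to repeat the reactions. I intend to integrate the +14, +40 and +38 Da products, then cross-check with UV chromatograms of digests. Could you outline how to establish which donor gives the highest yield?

Your three windows would undercount the donors unequally, and could score a good propargyl reaction as zero. N3-alkyladenosines can open with water to a formamide, which deformylates to an aminoimidazole. After gel purification, propargyl appears to have gone essentially all the way, whereas methyl and allyl convert only partly.

1. Give each donor three windows, at Δ, Δ + 18.01 and Δ − 9.98 Da. For methyl, use +14.02, +32.03 and +4.03. For allyl, use +40.03, +58.04 and +30.05. For propargyl, use +38.02, +56.03 and, above all, +28.03.

2. Calculate yield as the sum of the three product signals divided by that sum plus the unmodified signal. The methyl +4 species overlaps the parent's isotope envelope, so subtract the parent contribution. Treat small yield differences cautiously, because ionisation efficiencies may differ.

3. Repeat each reaction and measure it both immediately and after purification, alongside a no-donor control. A propargyl peak moving from +38 to +28 supports counting the latter as product.

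4. Click a little purified propargyl RNA to biotin azide using copper, and run a gel. A shifted band shows that the lighter product still offers a usable alkyne.

5. Resolve doubtful assignments with positive-mode LC-MS of nucleoside digests. For propargyl, extract m/z 296.13, 324.13 and 306.12, corresponding to the deformylated, hydrated and intact forms. Check any lasting 306.12 peak against the retention times of N1, N6 and 2′-O standards.

6. Drop the UV yield comparison. The propargyl end product seems to be a weak absorber at 260 nm and can run with guanosine, so you might see only a reduced adenosine peak.

Choose your donor from the summed yields. The pathway is inferred from short RNAs, with neither its rate nor the responsible purification step known, so retain every window if you change the workup on scaling up. Reassess the assignments if you replace the target with a deaza or deoxy nucleoside, since those behave differently.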